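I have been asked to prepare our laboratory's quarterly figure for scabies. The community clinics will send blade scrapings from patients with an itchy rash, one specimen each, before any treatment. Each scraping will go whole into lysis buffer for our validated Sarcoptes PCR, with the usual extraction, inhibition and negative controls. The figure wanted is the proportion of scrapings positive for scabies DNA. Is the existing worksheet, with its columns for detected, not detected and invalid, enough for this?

I would want more columns if we were reading these under a microscope. Scrapings often hold only pieces of mite or eggshell, and a checklist asking for intact mites, intact eggs or fecal pellets calls those slides negative unless pellets are present too. But our specimens go straight into lysis buffer. Nobody has to recognise a shape, and DNA from a broken mite amplifies like DNA from a whole one. A fragment column would have nothing to record. I will keep the worksheet, repeat invalid tests, and report detected specimens divided by all specimens with a valid result.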